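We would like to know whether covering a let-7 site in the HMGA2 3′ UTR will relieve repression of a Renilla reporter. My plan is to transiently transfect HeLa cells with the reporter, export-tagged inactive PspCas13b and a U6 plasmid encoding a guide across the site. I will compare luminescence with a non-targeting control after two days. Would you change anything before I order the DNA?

I would replace U6 with a U1 cassette. U6 guides protect miRNA sites less well with this protein, so a small rise in Renilla could mislead you into abandoning a good site.

Order the human U1 promoter (about 400 bp), a starting adenosine, your 30-nucleotide spacer and direct repeat, and finally U1's own downstream region and 3′ box. Omit the snRNA body, including its Sm site and stem-loop 4. Make the control guide the same way, and transfect both with the Cas13b you already have.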